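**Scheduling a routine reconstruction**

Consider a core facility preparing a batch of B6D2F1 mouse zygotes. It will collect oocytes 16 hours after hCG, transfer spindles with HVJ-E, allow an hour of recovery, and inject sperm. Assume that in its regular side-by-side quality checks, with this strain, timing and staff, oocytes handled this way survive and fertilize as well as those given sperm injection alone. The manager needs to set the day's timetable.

The facility should keep its established timetable. In some laboratories, mouse oocytes left to recover between HVJ-E fusion and sperm injection fertilize less often than those injected first, and some resume meiosis while waiting. In those laboratories, injection followed by immediate spindle exchange brings fertilization close to the injection-only rate.

This facility already reaches that rate under the very conditions it will use, so reversing the steps has no loss to recover. The manager can book spindle transfer, an hour of recovery and sperm injection in the usual order.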